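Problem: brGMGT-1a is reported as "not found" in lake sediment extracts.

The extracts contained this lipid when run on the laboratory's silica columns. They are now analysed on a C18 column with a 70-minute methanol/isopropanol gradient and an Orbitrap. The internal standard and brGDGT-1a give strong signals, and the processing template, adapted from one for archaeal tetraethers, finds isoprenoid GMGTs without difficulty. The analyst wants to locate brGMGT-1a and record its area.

Likely cause: The retention window may be too early. On C18, isoprenoid GMGTs precede their unbridged equivalents by a few minutes, and a template may apply that rule to every bridged lipid. Expect brGMGT-1a slightly after brGDGT-1a instead. The reason for this difference is not established.

Remedy:

1. Find brGDGT-1a at m/z 1022.010 and note the time of its apex.
2. Remove the retention filter and extract m/z 1019.994. Examine the minute after that apex, including the tail, for a double peak with maxima about 0.4 and 0.7 minutes later. This is the most important change. Then survey the rest of the run.
3. Hold both mass windows near 3 ppm. The compounds can overlap, and the second carbon-13 isotope peak of brGMGT-1a falls only about 9 ppm below brGDGT-1a.
4. Collect MS/MS on each candidate. The single ring of brGDGT-1b gives it the same formula as your target, so mass and position cannot settle the assignment. Ready loss of an entire alkyl chain indicates an unbridged lipid, whereas a bridge suppresses that loss.
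5. Inject a characterised extract containing brGMGTs on both the silica and C18 systems. Check that the distributions agree, and reset the template using the offsets you measure.
6. Integrate both confirmed peaks, adding the protonated, ammonium and sodium forms where present, and divide by the internal standard area. The peaks are presumably isomers, but do not label them as particular normal-phase isomers. Without response factors, the values allow comparisons between samples but do not give true ratios between compounds.

If the pattern differs: The suggested offsets rest on one reversed-phase method and marine particulate material. Another column, gradient or isomer mixture may change the spacing or splitting, so rely on steps 4 and 5. More highly methylated brGMGTs need their own verification.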